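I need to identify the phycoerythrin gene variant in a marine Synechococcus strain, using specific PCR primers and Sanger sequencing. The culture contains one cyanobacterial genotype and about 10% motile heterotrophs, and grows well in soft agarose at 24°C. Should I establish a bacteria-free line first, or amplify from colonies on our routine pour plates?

A colony picked from a soft gel needn't be a single species. Other cells often come along, probably having swum there. If I needed a pure culture, that would be a reason to grow single cells on a filter above helper bacteria.

To mislead me here, though, the passengers would have to supply a competing copy of the target. These heterotrophs have no phycoerythrin genes. They may well be in every colony, and the sequence will still belong to the Synechococcus. Purification would take extra weeks to give the same answer. I'll pick from the routine plates, amplify, and sequence both strands.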